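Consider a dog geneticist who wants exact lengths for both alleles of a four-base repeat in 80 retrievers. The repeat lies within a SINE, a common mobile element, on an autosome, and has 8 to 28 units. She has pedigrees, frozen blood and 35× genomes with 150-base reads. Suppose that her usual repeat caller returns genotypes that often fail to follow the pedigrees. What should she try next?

Begin with how little of a read is left over once it contains the longest allele. Direct sizing requires recognisable sequence on both sides. As that margin shrinks, fewer randomly placed reads provide it, and evidence becomes scarcest for the largest targets.

With ten bases required on each side, an 8-unit allele should receive about eleven spanning reads and a 28-unit allele about two, before any losses to the repetitive flanks. A long allele missed in a sire but found in his pup would look like a mutation or a pedigree error. At a human triplet repeat within an Alu, short-read callers can disagree with long-read amplicons in most carriers of longer normal alleles, probably through this shortage. For the canine locus, that remains a suspicion to test.

She should turn to deep long-read amplicons for all 80 dogs, including those whose calls look sound, since a lost allele can masquerade as homozygosity. The genomes remain useful for SNP haplotypes. Primers belong in unique sequence beyond the SINE, and 3,000 spanning nanopore reads per dog is a reasonable starting target. One basecalling model should be used throughout, with a subset sized by capillary electrophoresis before the counts are treated as exact. She can then score the original calls against the validated ones. If the suspicion is right, disagreements should cluster among dogs with longer alleles.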